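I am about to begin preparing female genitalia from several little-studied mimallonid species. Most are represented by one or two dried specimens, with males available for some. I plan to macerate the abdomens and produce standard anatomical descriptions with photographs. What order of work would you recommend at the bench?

Take your first photographs before cleaning or extending anything. Pouches flanking the papillae anales may contain loose setae, apparently acquired from males. These resemble dirt, and drawing out the segments can leave a full pouch almost bare.

Begin by documenting the males' easily shed setae, and reserve separate tools and dishes for females. Submerge each macerated female abdomen in clean water, then make publication-quality dorsal and ventral focus stacks of the retracted tip. Record the position and fullness of each pouch, using the animal's left and right.

Next, coax the soft segments out slowly with a brush, collecting anything released into a labeled vial for each side. Retake the same views. Only afterward should you clean, stain lightly and make final images, preserving any sacs on the apophyses. Keep the preparation and contents in glycerol.

Compare recovered setae with those of both sexes, and check the pouches for sockets. Resemblance to the male's suggests transfer without proving it. These precautions rest on little evidence, so check your image pairs for losses and publish both whenever they differ.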